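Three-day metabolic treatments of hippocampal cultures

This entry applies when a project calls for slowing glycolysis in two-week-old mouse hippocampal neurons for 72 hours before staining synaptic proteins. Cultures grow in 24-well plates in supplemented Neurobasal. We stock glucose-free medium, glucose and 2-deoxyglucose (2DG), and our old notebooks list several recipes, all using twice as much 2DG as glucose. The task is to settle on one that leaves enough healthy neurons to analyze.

Do not treat those recipes as interchangeable. At a constant 1:2 ratio, death tends to rise as glucose falls, so the recipe with the least 2DG can be the most lethal.

1. **Test glucose alone at 10, 5, 2 and 1 mM for 72 hours.** This reveals harm from simple shortage. Passing does not qualify a concentration for use with 2DG, which can make an adequate supply inadequate.

2. **Test glucose/2DG at 10/20, 5/10, 2/4 and 1/2 mM.** This is the decisive step, because it varies the absolute amounts. Expect the best survival at 10/20. Transporters half-saturate at millimolar glucose, so dilution may push residual flux below what neurons need, although this explanation has not been tested.

3. **Pair every mixture with the same glucose plus mannitol instead of 2DG.** This separates the inhibitor's effect from those of osmolarity and glucose level.

4. **Stain with propidium iodide and Hoechst at 48 and 72 hours.** Divide propidium iodide-positive nuclei by Hoechst-positive nuclei. Compare each pair across independent preparations, since even untreated cultures contain dead cells and the background varies.

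5. **Select a mixture without excess death and follow it to 96 hours.** The extra day shows whether you would be fixing cells just before they die. If survival is poor, increase glucose. Diluting both sugars is likely to make matters worse.

6. **Confirm inhibition in the selected mixture.** Look for a lower NADH/NAD+ ratio after about two hours. An effective treatment can spare the cells, so survival counts cannot tell you whether it worked.

7. **Record both concentrations, and repeat the series when conditions change.** Density, volume, glial content and alternative fuels can all alter the glucose requirement.

The evidence behind this trend is limited to one medium and one ratio, so rely on your own series for a cutoff. These amounts are not established for acute treatments, slices, other cell types or animals.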